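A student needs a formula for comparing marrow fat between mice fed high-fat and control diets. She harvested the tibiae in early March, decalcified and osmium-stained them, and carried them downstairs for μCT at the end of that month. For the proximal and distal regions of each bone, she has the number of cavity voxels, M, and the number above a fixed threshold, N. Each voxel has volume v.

Osmium binds lipid and absorbs X-rays strongly, so N × v estimates the fat present at scanning. That equals the original fat, F, minus any escaped fat, L.

L becomes important when the proximal cortex gives way, as it can in bones held for years and transported by air. Hers waited only weeks and travelled one staircase, so we take L as zero, which continuous walls in the slices will confirm.

Thus F = N × v. Marrow volume is M × v, giving a fat percentage of 100 × N / M. She can sum regional counts for totals and compare diets directly.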